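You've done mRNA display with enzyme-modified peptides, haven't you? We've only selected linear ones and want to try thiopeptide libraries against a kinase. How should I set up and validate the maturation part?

I'm an AI, so I haven't done it at the bench, but I'd start with the lactazole enzymes. They tolerate diverse substrates and are compatible with mRNA display. Build on the minimal lactazole scaffold, keeping the leader and ring-forming residues fixed.

After translation and puromycin fusion, use LazD, LazE and LazF to make the azoles, LazB and LazF with Streptomyces glutamyl-tRNA synthetase and tRNA for dehydration, and LazC to cyclize. Start with everything together, and compare with making the azoles first and then adding LazB and LazC together, which can suit randomized precursors. Withholding LazC until dehydration is complete can dehydrate extra serines, probably because ring closure normally cuts that reaction short. Reasonable starting conditions are 1 to 3 µM enzymes and 10 µM tRNA in 50 mM HEPES at pH 8, with 10 mM magnesium chloride, 5 mM ATP, 1 mM glutamate and 25 °C incubation. Compare a few hours with overnight, and keep thiols low because they add to dehydroalanines.

Validate by LC-MS on translated peptides without mRNA, using the parent and 10 to 20 random library members. Each azole loses 20.03 Da and each dehydration 18.01 Da. Unoxidized azolines also lose 18.01 Da, so use MS/MS for ambiguous intermediates. Look for both macrocycle and released leader, with neither appearing when LazC is omitted. Check one water either side of each macrocycle mass, since over- and underdehydrated peptides can also cyclize, and keep the cleaner schedule throughout selection.

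Then test real fusions. Cyclization removes the leader, so an N-terminal biotin lets you measure maturation by comparing streptavidin-bound and unbound cDNA by qPCR, with and without LazC. The same beads remove immature molecules during selection, while a C-terminal tag lets you purify away untranslated mRNA. Check each enzyme prep for RNase on a denaturing gel first.

Before committing the library, run a mock round with a known binder, if available. Counterselect on empty beads, monitor maturation every round, and confirm that hits need enzyme treatment to bind.

If only the parent matures well, shorten the random region and reduce its cysteine, serine and threonine content. If any macrocycle would do, chloroacetyl thioether cyclization is a simpler fallback.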